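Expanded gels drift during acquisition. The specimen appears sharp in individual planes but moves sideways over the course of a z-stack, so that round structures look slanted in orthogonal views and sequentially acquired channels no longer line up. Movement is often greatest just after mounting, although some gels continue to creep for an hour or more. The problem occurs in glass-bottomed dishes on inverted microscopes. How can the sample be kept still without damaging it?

Stick the gel to poly-lysine-coated glass and remove the water beneath it. The usual cause is the gel sliding on a thin film of water, and the positively charged coating grips the negatively charged gel. Cover clean glass with 0.1 mg/ml poly-D-lysine or poly-L-lysine for 30 to 60 minutes, rinse three times with water and let it dry. Plasma cleaning beforehand helps if available.

Cut a piece about 1 cm across that fits inside the glass well without touching the plastic rim. Find the specimen side on an uncoated dish first, because lifting a stuck gel can tear it. Wick away water with lint-free tissue, lower the gel specimen side down, and smooth it gently with a soft brush. Avoid sliding it into position, and use freshly coated glass for each piece.

Creep lasting an hour suggests that the gel is also changing size. To prevent drying, keep the lid on with damp tissue inside, and add only a drop or two of water on top, since flooding can lift it. To prevent further swelling, finish the water changes beforehand, until the diameter is stable. Let the dish settle for 10 to 15 minutes on the microscope, with any stage heating off.

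To distinguish the causes, image one plane repeatedly for five minutes at a few positions. A common shift or rotation suggests sliding, while features converging or separating indicate shrinking or swelling. If beads dried onto the glass move too, check the dish clamp and room temperature. Movement only during z-stacks suggests that the immersion objective is pushing a loose dish.

If the gel still creeps, surround its edges with 2% low-melting agarose made in water, as buffer would shrink it. Avoid weights, which distort it. Switching channels every line or plane, rather than every stack, keeps them aligned. Existing stacks with mild drift can often be rescued by registering slices, but reacquire any intended for shape measurements.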